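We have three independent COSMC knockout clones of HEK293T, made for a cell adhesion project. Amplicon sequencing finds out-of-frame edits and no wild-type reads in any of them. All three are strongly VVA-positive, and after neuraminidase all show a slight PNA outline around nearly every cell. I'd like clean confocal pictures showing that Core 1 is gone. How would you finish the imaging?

Most people would lower the gain until the outlines vanish, but that could hide real Core 1. Even with COSMC fully disrupted, its homolog COSMC2, formerly considered a pseudogene, seems to sustain a little C1GALT1 activity.

Keep the outlines visible and image an identically treated C1GALT1 knockout at those settings. If your clones are brighter, delete COSMC2 in one and see whether the difference goes. That tests an explanation so far supported only by lectins. Caption your present clones "strongly reduced", and use a verified synthase or double knockout to claim absence.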